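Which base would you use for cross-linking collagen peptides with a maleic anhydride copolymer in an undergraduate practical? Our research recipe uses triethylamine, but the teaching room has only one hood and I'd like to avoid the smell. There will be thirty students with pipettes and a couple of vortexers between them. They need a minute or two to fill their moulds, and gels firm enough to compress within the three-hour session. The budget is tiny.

I'd use dipotassium phosphate. It's cheap, odourless and should set slowly enough for pouring. The concentrate forms a white precipitate with the peptides, so vortex those two for at least 30 seconds, until clear, and add the copolymer last. Cross-linking before it clears gives weak, uneven gels.

Do one trial beforehand:

- Premix 160 µL of 37.5% (w/v) peptides with 40 µL of 0.87 M K₂HPO₄. Check that yours clears, then add 200 µL of 7% copolymer in DMF.
- Aim for a mixture that pours for two minutes and is firm by one hour. If it's soft, raise the peptide and copolymer concentrations.

Triethanolamine is a cheap, nearly odourless fallback, though its hydroxyls can consume some anhydride and soften the gels. Test one, two and three times the molar amount of base in your recipe, keeping total water constant and aiming for pH 8 to 8.5. Use a 50% aqueous stock of the free base, since it's too viscous to pipette neat. I'd avoid tripotassium phosphate, which gives weaker gels, carbonates, which can leave bubbles, and sodium hydroxide, which rapidly hydrolyses the anhydride.

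On the day, hand out capped tubes of clear, premixed peptide and base, with separate aliquots of copolymer in dry solvent. Have students, in gloves and goggles, mix by pipette for ten seconds beside their moulds (in the hood if using DMF), so nothing sets in the vortexer queue.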